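Dear colleague,

Whatever we put into a cell to observe it may also change it, and repeating the observation repeats the change.

A genetic line used to label fly neurons can apparently stunt their branches, possibly through toxicity. Brain after brain then shows brightly labelled, shortened cells. Only a view that doesn't depend on that line can reveal their normal reach.

Similarly, a calcium indicator expressed in engineered heart muscle can strengthen tissue with a calcium-handling mutation, probably by relieving stress, while making normal tissue a little weaker. Force is measured correctly, but the mutation looks milder than it is. Both examples give accurate descriptions of altered specimens, which brings me to your project.

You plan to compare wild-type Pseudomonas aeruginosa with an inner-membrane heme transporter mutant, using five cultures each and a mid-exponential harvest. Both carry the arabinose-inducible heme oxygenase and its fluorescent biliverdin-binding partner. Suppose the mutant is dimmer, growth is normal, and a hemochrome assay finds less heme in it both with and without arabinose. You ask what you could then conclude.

Every one of those observations would come from cells housing a probe that consumes its target. Checks that share an influence cannot expose it. Your replicates resemble the many fly brains, and your chemistry resembles the force measurement, sound in itself but made on modified material.

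Omitting arabinose still leaves some oxygenase, which may disturb the two genotypes differently. That explanation is unproven, but a deficit of just this kind can become an increase once the sensor is absent. Other mutants keep their direction, so I can't tell you which yours will do.

You could conclude only that the mutant has less heme in sensor-carrying cells, a category that includes your uninduced ones. To speak about the deletion itself, add both genotypes with empty vector, matching medium, heme supply and harvest. Measure heme per unit biomass by hemochrome and by porphyrin fluorescence, subtracting an unheated blank from the latter. Write that the deletion lowers heme only if both assays find the deficit in that sensor-free pair.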